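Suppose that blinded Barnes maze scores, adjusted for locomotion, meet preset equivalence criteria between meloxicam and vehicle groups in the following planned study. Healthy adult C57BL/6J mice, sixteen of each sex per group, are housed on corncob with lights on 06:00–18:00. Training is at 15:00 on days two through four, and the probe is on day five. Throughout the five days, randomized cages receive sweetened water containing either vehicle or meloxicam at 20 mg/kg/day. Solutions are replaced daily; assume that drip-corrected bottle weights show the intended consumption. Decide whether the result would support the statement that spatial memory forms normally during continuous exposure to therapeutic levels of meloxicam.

Bottle weights establish how much solution a cage drank over a day, but they do not show when it was drunk. Mice take most of their water in the dark, which here ends at 06:00. Training at 15:00 therefore follows about nine hours of sparse drinking. Meloxicam has a half-life of only a few hours in mice, much shorter than in people, so several half-lives may separate the last substantial intake from the maze. Little drug would accumulate across days to fill that gap.

This puts training, and the first hours of consolidation before drinking resumes around 18:00, near the daily low in drug concentration. A dose of 20 mg/kg/day is generous, and sweetening may encourage some daytime sipping, so levels could remain therapeutic in some animals. Nothing in the design shows that they do. Cage totals also conceal differences between individuals, and males and females need not clear the drug equally quickly. Equivalent scores could thus arise either because meloxicam leaves memory alone or because too little was present while the memory was forming.

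Other explanations are better controlled. Daily replacement limits degradation, drip correction prevents leakage from being counted as intake, and sweetened vehicle balances the sweetener. Blinding and locomotor adjustment address scoring bias and altered activity, while healthy animals remove pain relief as a source of improved performance. Preset equivalence criteria make the finding stronger than a mere failure to detect a difference. None of these establishes afternoon exposure.

The result would support normal maze learning under this drinking-water regimen at this time of day, but it would not support the statement about continuous therapeutic exposure. To pursue that statement, first measure plasma meloxicam in separate, identically dosed mice of both sexes at 15:00 and just before lights off, against a therapeutic threshold chosen in advance. If individual levels stay above it, the design can stand. If they fall below it, use a delivery method that maintains daytime concentrations before running the maze.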